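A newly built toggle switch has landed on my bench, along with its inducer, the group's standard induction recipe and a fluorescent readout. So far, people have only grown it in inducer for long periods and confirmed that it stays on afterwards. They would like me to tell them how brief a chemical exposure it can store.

I should vary dose and exposure time together before naming any minimum. The standard recipe only shows what suffices given plenty of time. Five times as much might turn hours into roughly half an hour, though I must measure that for this circuit.

My grid will be 1, 2.5, 5 and 10 times the recipe, against 15, 30 and 60 minutes and the established long exposure, with growth checked throughout. After two washes and several doublings without inducer, I will count cells brighter than the uninduced background. A version missing the feedback repressor must end up off, or leftover inducer or reporter could be fooling me.

We need to agree on an acceptable switched fraction, since it may plateau far below all cells. For each dose I will take the earliest time that meets it, expand until extra inducer is useless or toxic, and fill in around the boundary. Then I will check persistence in the intended culture conditions.

The group gets duration, concentration, fraction and time after washout together. If their eventual signal is weak, only the timing at that concentration applies.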